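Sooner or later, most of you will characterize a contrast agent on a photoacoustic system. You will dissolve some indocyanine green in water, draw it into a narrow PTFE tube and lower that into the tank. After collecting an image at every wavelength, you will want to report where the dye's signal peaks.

Look at the tube end-on before you quote a number. This dye coats PTFE and is thought to aggregate there, producing a ring, two more nearly equal bands and a peak roughly 20 nm beyond the cuvette's. Treat that size as provisional. Could the machine be responsible instead? Find out by including identical tubes of two stable salts, copper and nickel sulfate. Scale every spectrum by copper's absorbance-to-signal ratio. If both salts fill their tubes and nickel matches its cuvette spectrum, your ringed, shifted sample is telling you about dye on the wall.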